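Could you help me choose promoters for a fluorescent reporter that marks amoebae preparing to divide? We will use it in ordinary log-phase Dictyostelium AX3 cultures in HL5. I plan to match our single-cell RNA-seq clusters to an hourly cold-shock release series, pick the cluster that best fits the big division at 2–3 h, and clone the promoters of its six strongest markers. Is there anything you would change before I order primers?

I would start with the cluster matching 5–7 h, ahead of the second division. In cultures like yours, cytokinesis markers are enriched for genes peaking then. Growth markers match about 3 h, along with most ribosomal protein genes, so your plan could give you six growth reporters.

Plot your candidates, known mitotic genes and ribosomal genes across the series beside division counts. Then group genes by peak hour and test the clusters for hypergeometric enrichment. Look for division annotations in the later match and translation annotations in the 3 h match. Confirm the candidates' expression in cells staged by a PCNA reporter and time since division.

Why would the less synchronous division give the better match? Nobody knows for certain. Cold may distort the first M/S phase, or these markers may belong to a late-G2 program that arrested cells have already passed at release. The later window would find your cells either way.

If the plot and staged cells agree, order primers for the markers of the 5–7 h cluster.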